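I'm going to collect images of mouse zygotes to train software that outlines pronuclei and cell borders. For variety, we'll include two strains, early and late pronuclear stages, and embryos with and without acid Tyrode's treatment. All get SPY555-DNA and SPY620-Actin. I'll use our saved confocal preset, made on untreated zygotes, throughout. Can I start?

One preset is being asked to cover specimens prepared in two ways. If preparation changes how strongly they stain, a setting fitted to one kind can push the other beyond the detector's range, and clipped detail can't be recovered afterward.

Your acid-treated embryos will have no zona, and mouse zygotes stripped this way reportedly label far more strongly with these dyes. Why is unknown, and the evidence is only qualitative. Your preset comes from the dimmer kind, so treated embryos may show saturated, swollen-looking borders, which the software would learn as correct.

Pilot both preparations first. Stain intact and zona-free siblings in parallel for 1.5 hours, with SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000. Set each channel on the brighter group, which should be the zona-free one, and confirm that the intact embryos can still be outlined. If they can't, save two presets and record which each image used. Where you need the clearest reference outlines, remove the zona before staining and use the exposure chosen for that preparation.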